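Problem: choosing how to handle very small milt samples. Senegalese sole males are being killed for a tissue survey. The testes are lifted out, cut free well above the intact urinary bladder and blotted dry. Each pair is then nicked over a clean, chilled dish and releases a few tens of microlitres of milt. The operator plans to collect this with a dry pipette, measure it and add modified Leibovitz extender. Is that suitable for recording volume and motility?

Go ahead with dry collection, measure the milt and then dilute it as planned. Drawing milt straight into preloaded extender matters when sole are stripped through the pore, because urine almost always comes with it and appears to activate the sperm during handling. Here the milt comes from excised testes and the bladder is intact, so it never meets urine. Direct measurement is appropriate.

1. Set out labelled microtubes, dry tips and chilled extender before opening the testes. Keep seawater and melted ice away from the dish and instruments.
2. Take up the milt, avoiding blood and tissue fragments, and measure its volume with the pipette. Work steadily, since small drops dry quickly.
3. Transfer it to a microtube and add four volumes of extender. For example, 35 µL of milt needs 140 µL. Mix gently. If you add a different amount, record the dilution factor as total volume divided by milt volume.
4. Rest the closed tube over ice, and move it to a refrigerator at 4°C if it must wait.
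5. Activate a 1 µL portion in about 20 µL of seawater and score it at a fixed time, such as 30 seconds. Do this three times and average the readings.
6. Assess samples early, and test them again after any storage. If some have stopped moving altogether, give the proportion that remain motile alongside the motility of those samples.

Label the results as coming from testicular milt. Sperm taken from the testis may differ in maturity from sperm released by stripping, and the recovered volume is not equivalent to a stripping yield. If motility is poor, check the male's maturity, the time since death, and whether the sample dried, warmed or touched seawater.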